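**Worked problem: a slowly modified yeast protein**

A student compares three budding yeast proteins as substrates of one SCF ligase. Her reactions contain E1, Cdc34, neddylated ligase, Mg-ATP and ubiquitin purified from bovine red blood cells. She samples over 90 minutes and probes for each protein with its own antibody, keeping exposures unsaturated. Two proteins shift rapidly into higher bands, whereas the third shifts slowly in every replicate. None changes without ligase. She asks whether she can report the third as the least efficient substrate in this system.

Shifted bands arise as ubiquitin is attached to a protein, draining its unmodified band. The speed of that loss depends on the substrate, the enzymes and the ubiquitin supplied. When ubiquitin carries a His6 tag, one substrate can be held back while another reacts normally, and a low rank must be rechecked with untagged ubiquitin.

This student's ubiquitin came from red blood cells. It is the native protein and has no tag, so there is no tag comparison to run. She should analyze the blots she already has.

For each protein, she measures the unmodified band, U, and calculates conversion as 1 − U(t)/U(0). She fits the early, roughly linear points, subtracts any slope in the reaction lacking ligase, and orders the proteins by the resulting rates. Ladder darkness is unsuitable for this purpose because the three antibodies respond differently.

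If the rates bear out what she sees, she can report the third protein as the least efficient with this ligase and Cdc34. Whether the same order holds in living yeast is a separate question.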